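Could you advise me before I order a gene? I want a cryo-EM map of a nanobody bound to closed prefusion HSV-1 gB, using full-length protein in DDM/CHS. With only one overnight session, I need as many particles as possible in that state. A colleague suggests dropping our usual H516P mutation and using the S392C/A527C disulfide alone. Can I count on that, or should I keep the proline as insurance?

Yes, you can count on it. In full-length, detergent-solubilized HSV-1 gB, S392C/A527C without any proline gives closed trimers with no detectable open or postfusion particles. H516P is poor insurance because, like N511P, it traps the open, primed state.

The disulfide's cost is a local distortion of the loop carrying residue 392. For native detail there, you would use wild type, which is already about three-quarters or more closed. Your short session makes uniformity the priority, so order S392C/A527C and leave both prolines out.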